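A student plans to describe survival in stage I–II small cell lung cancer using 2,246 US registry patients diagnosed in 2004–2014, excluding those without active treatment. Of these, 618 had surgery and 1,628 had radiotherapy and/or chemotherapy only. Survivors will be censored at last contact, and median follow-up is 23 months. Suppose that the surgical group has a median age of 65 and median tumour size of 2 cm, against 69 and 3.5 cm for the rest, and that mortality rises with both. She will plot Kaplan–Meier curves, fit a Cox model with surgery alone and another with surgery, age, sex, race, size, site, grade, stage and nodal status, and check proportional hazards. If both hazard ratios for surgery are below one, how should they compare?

The adjusted hazard ratio should be closer to one than the unadjusted ratio. Surgical patients are younger and have smaller tumours, so the surgery-only model credits the operation with some survival they would have had anyway.

Could those differences create the whole apparent benefit? They could in the crude comparison and the Kaplan–Meier curves, but age, size, stage and nodal status are all in her second model, which accounts for them if reasonably specified. An adjusted ratio still below one means an association remains beyond those recorded differences, although it does not prove causation.

She should therefore expect both ratios to favour surgery, with the adjusted one showing the smaller advantage.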